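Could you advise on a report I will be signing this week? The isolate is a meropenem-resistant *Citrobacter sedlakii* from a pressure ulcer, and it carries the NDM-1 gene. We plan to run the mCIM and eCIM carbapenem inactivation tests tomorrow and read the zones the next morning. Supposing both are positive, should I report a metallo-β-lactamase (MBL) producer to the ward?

Yes. A double positive deserves a second look when no MBL gene has been found, because meropenem-susceptible *C. sedlakii* with extra SED-1 gene copies can give that result without an MBL. Your isolate carries NDM-1, and its meropenem resistance fits. The ordinary interpretation applies.

Run the pair with your routine controls. Use a 1 µL loopful in 2 mL tryptic soy broth for each tube, with 5 mM EDTA in the eCIM tube. Add a 10 µg meropenem disk to each and incubate for four hours at 35°C. Transfer the disks to the indicator *E. coli* lawn and read after 18 to 24 hours.

An mCIM zone of 6 to 15 mm is positive, and an increase of at least 5 mm with EDTA then makes the eCIM positive. With gene and phenotype in agreement, further inhibitor testing is unnecessary.

Keep the patient on contact precautions, and make sure infection control and the treating team know about the gene today. Sign the isolate out as an NDM-type MBL producer.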